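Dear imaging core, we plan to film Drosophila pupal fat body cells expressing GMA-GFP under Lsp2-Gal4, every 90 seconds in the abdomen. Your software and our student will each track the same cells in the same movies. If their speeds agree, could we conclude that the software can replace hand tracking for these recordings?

A label bound to a cell's propulsion system does invite caution, because it can change the movement being recorded. With this driver, GMA-GFP and Utrophin-GFP both alter speed, GMA-GFP despite its prior use and without Utrophin's visible actin defects. LifeAct-GFP has no significant effect, making it the choice for estimating normal speed.

For that to mislead you, however, your conclusion would have to concern how unlabelled cells move. Yours concerns two readings of identical footage. Whatever GMA-GFP does to a cell, both trackers face the same displacement.

So yes, close agreement would support the replacement. Keep GMA-GFP and film as planned. Compare the paired speeds cell by cell, and adopt the software if the differences fall within your tolerance.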